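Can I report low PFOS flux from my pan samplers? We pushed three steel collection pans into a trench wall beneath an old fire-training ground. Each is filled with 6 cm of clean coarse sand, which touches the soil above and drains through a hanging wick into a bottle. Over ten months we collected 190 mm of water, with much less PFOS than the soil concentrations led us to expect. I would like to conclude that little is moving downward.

You cannot conclude that yet. Air-water interfaces in drained sand retain PFOS, delaying it by roughly 65 mm of drainage per centimetre. Your fill could need about 390 mm, twice what you collected, so the bottles could look clean despite substantial leaching. That estimate is uncertain severalfold, so run PFOS and bromide through a spare pan, unsaturated and at field flow rates. A quick flush can pass misleadingly. Extract the used sand with its pore water, and add that mass to the bottles' total. Next time, omit the fill or keep its delay below about a tenth of expected drainage.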